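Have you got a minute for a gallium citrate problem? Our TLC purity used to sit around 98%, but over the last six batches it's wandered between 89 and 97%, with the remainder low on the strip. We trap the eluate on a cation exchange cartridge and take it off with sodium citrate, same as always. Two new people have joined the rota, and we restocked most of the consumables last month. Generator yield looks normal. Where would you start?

I'd start with the TLC itself. Gallium citrate is a labile complex, so changes in strips or spotting can leave activity near the origin even when the batch is good. My suspects, in order, are these.

1. The strips or technique have changed. Check that the new stock is the same material, since paper, silica plates, iTLC-SG and iTLC-SA aren't interchangeable. Have everyone use fresh mobile phase, spot 1 to 2 µL above the solvent level and develop promptly, without heating the spot.

2. Cartridge handling varies. Leftover acid lowers the product pH, while leftover rinse dilutes the citrate. Watch a new and an experienced operator, then write down the rinse volume, air purge, elution speed and wait before sampling.

3. The citrate solution is different. Too little citrate or too high a pH allows hydrolysed gallium to form. Check the salt, hydrate and calculation, and make it fresh.

4. The new consumables are contributing metals or residues. Confirm the cartridge type and conditioning, try the old lots, and keep metal needles out of the acidic eluate.

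First, line up the six batches against operator, lot numbers and product pH. Then have an experienced person and a newcomer each run duplicate strips from one batch, on old and new stock if any remains. Include plain eluate to show where uncomplexed gallium runs. If the old strips were Whatman paper run in aqueous acetate, your earlier 98% may have been too high, because some free gallium can travel with the product. This may not happen in every lab, so check the eluate strip for a second peak near the front, and use iTLC-SG if you see one.

If the result follows the person or strip stock, the problem is the assay. A smear from the main peak also suggests chromatography, whereas a reproducible, sharp origin peak is more suggestive of a real impurity. If every strip reads low, or the paper was hiding free gallium, check the pH against your good batches, then try fresh citrate followed by a different cartridge lot, changing one thing at a time.

Should that fail, bypass the cartridge by adding a little eluate to excess citrate at your usual final pH. A pass points to the cartridge step, while a failure makes the new HCl and water the next things to replace.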